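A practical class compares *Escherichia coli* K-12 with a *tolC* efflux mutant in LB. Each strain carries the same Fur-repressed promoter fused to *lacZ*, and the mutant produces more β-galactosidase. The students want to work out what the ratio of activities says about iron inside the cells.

Approximate each promoter's mutant-to-parent ratio as R = F × C, where F represents Fur derepression and C represents any Cpx contribution. One ratio cannot determine both factors. In efflux-deficient *V. cholerae* in LB, C explains elevated *hutA*, and other Fur targets stay flat. Iron, like removing siderophore synthesis, turns Cpx off there, so supplementation cannot isolate F.

Deleting *cpxR* from both strains sets C to one, leaving R = F. Because *E. coli* promoters may have further inputs, measure several Fur-controlled operons in all four strains. A coordinated rise persisting without CpxR supports iron shortage.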